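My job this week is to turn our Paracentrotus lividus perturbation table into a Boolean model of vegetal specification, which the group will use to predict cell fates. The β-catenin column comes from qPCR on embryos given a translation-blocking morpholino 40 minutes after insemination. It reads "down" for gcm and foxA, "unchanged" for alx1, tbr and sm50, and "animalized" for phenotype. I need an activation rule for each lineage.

I cannot leave β-catenin out of the skeletogenic rule on this evidence, or the model will wrongly predict skeletogenic activation without it. That lineage depends on it, but in P. lividus around 20 minutes of translation yields near-control transcript levels despite animalization. Our injection came later and left existing protein intact. I will mark those entries inconclusive and request eggs injected before fertilization alongside siblings injected at 40 minutes. Meanwhile, I will make early β-catenin production a required upstream input. Its duration stays provisional, since the estimate comes from sparse photorelease data.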